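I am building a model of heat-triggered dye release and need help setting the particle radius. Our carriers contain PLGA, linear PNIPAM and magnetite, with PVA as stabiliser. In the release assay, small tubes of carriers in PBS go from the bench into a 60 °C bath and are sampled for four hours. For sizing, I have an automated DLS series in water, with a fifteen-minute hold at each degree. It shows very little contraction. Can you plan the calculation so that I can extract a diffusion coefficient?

The radius needs measuring again first. With uncrosslinked PNIPAM, faster passage through 32–35 °C gives smaller particles, and holding them hot in water does not erase that history. Your tubes heat far faster than your DLS sample did. Diffusion time scales with radius squared, so using twice the true radius would inflate your coefficient about fourfold.

1. Log the temperature inside an assay tube to find its heating rate through the transition.
2. At a fixed concentration in water, collect five DLS readings at 25 °C, roughly ten seconds apart. Check the volume distribution for free polymer around 10–25 nm.
3. Heat without stopping to 60 °C, matching the tube's rate, which will probably exceed 10 °C/min. Let the sample settle for about 30 seconds, longer if it drifts, and collect five more readings.
4. Confirm recovery at 25 °C over three to five cycles.
5. Repeat in PBS, reading promptly and then at your release sampling times. Salt can keep hot PNIPAM aggregating for hours and prevent recovery on cooling. Evidence for PVA-stabilised blends in salt is lacking, so compare against your water control.
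6. Find the transition separately, with 1 °C increments from 30 to 36 °C followed by 38, 40 and 60 °C. Expect this run to finish at a larger size.
7. If it does, measure continuous ramps from 0.1 °C/min to your fastest rate, returning to 25 °C between them. Fit d = a − b·log₁₀(rate), where d is the hot diameter, to see how much variation between tubes matters.
8. Record 100 × (1 − hot diameter/cold diameter) with the rate, weighting, medium and elapsed hot time.

Then fit your release curve using half the promptly measured hot diameter. Treat the coefficient as apparent, because the carriers may break apart on heating. If they keep aggregating in PBS, a fixed-radius model is unsuitable.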